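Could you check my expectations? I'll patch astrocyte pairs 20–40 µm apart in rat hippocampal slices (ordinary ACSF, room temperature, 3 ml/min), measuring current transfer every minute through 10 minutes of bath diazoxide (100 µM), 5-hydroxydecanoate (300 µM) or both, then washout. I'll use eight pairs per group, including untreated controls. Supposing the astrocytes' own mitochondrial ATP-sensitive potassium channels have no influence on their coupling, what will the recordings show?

Let's follow the current from the first pipette. Some voltage is lost across the access resistance. Inside the astrocyte, much of the current escapes through its large resting potassium conductance, and the rest spreads through gap junctions into many neighbours. Only a small share reaches our second pipette. Our number therefore depends on junctions, membrane leak and access, so a drug could change it without touching a junction.

Could neurons provide that route? Diazoxide can open their surface ATP-sensitive potassium channels and reduce firing, which could alter extracellular potassium and activity-dependent coupling. But we have an unstimulated slice in ordinary ACSF at room temperature, with little firing to suppress. To move transfer appreciably, we would need a sustained change in potassium or transmitter release, and here it should be small. Likewise, any such channels opened in the astrocyte surface would add little to its already enormous leak.

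We should also follow the drugs into the cells. Diazoxide can inhibit succinate dehydrogenase, and 5-hydroxydecanoate can enter fatty acid metabolism. To close junctions by those routes, they would have to disturb ATP, pH or calcium substantially. That is unlikely within ten minutes in cool, glucose-supplied astrocytes with ample glycolytic capacity. Meanwhile, dialysis and changing access may cause gradual drift, but the untreated pairs experience those too, and we can monitor access and input resistance as we go.

Under your supposition, we expect essentially unchanged current transfer with diazoxide, 5-hydroxydecanoate or both. Starting values will differ between pairs, but once normalized to their own baselines, all three groups should track the untreated controls, staying near 100% or sharing a modest rundown. At 3 ml/min, a typical chamber exchanges within a minute or two, so there is time for exposure, yet we should see no reproducible change at drug onset, no antagonism in the combined group and no rebound on washout.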